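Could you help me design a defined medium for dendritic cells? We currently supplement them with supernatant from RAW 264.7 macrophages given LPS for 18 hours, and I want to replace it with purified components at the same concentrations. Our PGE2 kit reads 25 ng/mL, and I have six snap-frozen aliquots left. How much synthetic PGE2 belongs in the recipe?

Activated macrophages release several related cyclooxygenase products, which probably explains why PGE2 ELISAs can read notably high. Treat your kit as a relative readout, and set the recipe by liquid chromatography with tandem mass spectrometry. Have a facility add 2 ng PGE2-d4 per mL before extraction, separate PGE2 from PGD2, and quantify the PGE2/PGE2-d4 area ratio against standards. Multiply ng/mL by 2.84 for nM, then apply your usual supernatant dilution. Labs differ on whether this gap appears, so compare both assays on paired aliquots before trusting the kit's number.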